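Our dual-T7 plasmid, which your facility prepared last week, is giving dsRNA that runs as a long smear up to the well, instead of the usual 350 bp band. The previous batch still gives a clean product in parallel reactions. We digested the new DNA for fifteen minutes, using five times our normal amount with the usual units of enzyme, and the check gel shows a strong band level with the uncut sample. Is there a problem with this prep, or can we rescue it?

The prep is very likely fine and can be rescued. The band level with uncut DNA indicates incomplete digestion, so T7 is running around intact circles and making long transcripts.

1. Redigest with 5 to 10 units per µg for two hours, keeping enzyme below a tenth of the volume. Do this for each flanking cut.
2. Check beside uncut plasmid, and continue only when the supercoiled band has gone.
3. Purify the DNA and run a small transcription alongside the old batch.

If it still resists, digest old and new DNA side by side. If only the old cuts, clean up the new prep to remove inhibitors and retry, then send it back to us if that fails. Meanwhile, a PCR product spanning both promoters will serve as template.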